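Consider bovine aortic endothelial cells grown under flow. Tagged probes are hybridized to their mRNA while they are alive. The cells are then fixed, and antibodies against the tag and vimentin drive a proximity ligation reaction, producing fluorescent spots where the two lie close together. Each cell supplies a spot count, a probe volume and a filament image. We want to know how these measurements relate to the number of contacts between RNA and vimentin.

Ignoring background, spots ≈ contacts × labeled fraction × detection efficiency. Dividing by probe volume adjusts for labeled RNA but leaves efficiency, which depends on fixation. Filament staining requires no ligation, so it can look unchanged while efficiency falls.

Since hybridization precedes fixation, optimize efficiency for the protein. For vimentin, use methanol for 10 minutes, then acetone for 2. Expect more spots than with 1% paraformaldehyde, even in cytoskeletal buffer, without detectable probe loss. Generality is uncertain, so compare both fixatives on spots per probe volume, alongside untagged-probe and depolymerized-filament controls.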